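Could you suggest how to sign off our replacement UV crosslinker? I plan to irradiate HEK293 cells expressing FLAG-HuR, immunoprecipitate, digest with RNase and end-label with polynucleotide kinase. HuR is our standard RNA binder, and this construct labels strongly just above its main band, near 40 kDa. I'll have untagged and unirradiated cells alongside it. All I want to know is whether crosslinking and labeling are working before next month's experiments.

You can read this gel in the ordinary way, at HuR's expected position. That reading can mislead when you are judging an uncertain binder whose main band is blank, because a minor tagged form may be carrying the label. Your protein is an established binder that labels at its main band, and it is there only to show that the procedure works. There is no call to investigate minor forms.

Use your normal UV dose, cell number and RNase concentration, and process the three samples together. After labeling, wash the beads, run the gel, transfer to nitrocellulose and expose for your customary time. Blot for FLAG to confirm that you recovered similar amounts of HuR with and without irradiation.

Then look at or just above the HuR band. You want clear radioactivity in the irradiated, tagged sample and none at that position in either control. If protein is present but signal is poor, check the lamp output, the kinase and the age of the isotope. If the familiar band appears and the controls are clean, sign off the crosslinker and start your experiments.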